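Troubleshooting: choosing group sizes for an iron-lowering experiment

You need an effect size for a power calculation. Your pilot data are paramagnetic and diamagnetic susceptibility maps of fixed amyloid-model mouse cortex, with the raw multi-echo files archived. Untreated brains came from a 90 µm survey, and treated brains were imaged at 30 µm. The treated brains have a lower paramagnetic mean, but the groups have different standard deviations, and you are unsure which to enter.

Repair the effect size before choosing a standard deviation. With DECOMPOSE-QSM, this tissue gives higher mean paramagnetic susceptibility (PCS) and lower diamagnetic magnitude at 90 µm than at 30 µm. Large voxels do not simply weaken both. Your untreated brains therefore carry apparent extra iron, which can exaggerate the benefit and leave the experiment underpowered.

1. Denoise both groups' complex data and use the same early echoes.
2. Crop the treated brains' k-space to 90 µm, preserving the field of view.
3. Run unwrapping, background removal, per-echo inversion and decomposition afresh, with equal physical kernel sizes. Binning finished maps will not reproduce the bias.
4. Recalculate the PCS difference Δ and standard deviation σ in matched cortex free of vessels and artifacts. Use the larger σ to be cautious.
5. Estimate n ≈ 16σ²/Δ² per group for 80% power at a two-sided 5% level.

Do not borrow a correction factor, as the evidence is narrow. Scan the main experiment at one resolution, and include ferritin staining because PCS is not specific to iron.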